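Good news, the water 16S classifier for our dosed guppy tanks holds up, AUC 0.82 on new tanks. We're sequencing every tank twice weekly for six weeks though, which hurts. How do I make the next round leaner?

Cut the number of dates first and keep all your tanks, because repeat samples from one tank overlap heavily in what they tell you. My starting plan would be four samples per tank: just before dosing, midway through dosing, on the last dosing day, and at week six. That takes you from twelve libraries per tank to four. Protect the last dosing day above all, since at low doses the signal in water can take about two weeks to emerge and fade within a week of clean water. Timing varies with dose and water exchange, so check yours by plotting held-out scores by date against same-day controls. If washout samples look like controls, those dates are the first to cut, and they shouldn't be labelled disturbed in training.

You can test this now with the data you have. Rerun the pipeline using weekly samples, those four dates, and the best one or two dates, and compare each with the full schedule. Hold out whole tanks, and do any selection of dates or taxa inside the training folds. Decide beforehand what loss you'd accept, perhaps 0.03 to 0.05 AUC, and bootstrap by tank to see how uncertain the differences are. Where schedules are close, choose the one that makes biological sense. If you use the validation tanks to choose, the next round becomes your fresh test, so lock the model and schedule before it starts.

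Try downsampling reads as well, to 20,000, 10,000 and 5,000 per sample. Classifiers that rely on common taxa often hold up at the low end. This only saves much if you pay by the run, though, since extraction and library preparation often dominate the bill.

If you only need a dosed or undosed call, baseline plus the last dosing day may do. If you need the water's recovery timing, keep both samples in the first week after withdrawal, then go weekly. For many future rounds, and if five to ten taxa carry most of the signal, a qPCR panel with total 16S could be cheaper and faster. It needs assay validation and a retrained model, so it's rarely worthwhile for just one more experiment.

Keep collecting filters twice weekly if the labour is tolerable, and freeze the extras unextracted so you can fill gaps later. Leave the extraction kit, primers and pipeline unchanged, and rerun a few old extracts with the new batch to catch drift.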